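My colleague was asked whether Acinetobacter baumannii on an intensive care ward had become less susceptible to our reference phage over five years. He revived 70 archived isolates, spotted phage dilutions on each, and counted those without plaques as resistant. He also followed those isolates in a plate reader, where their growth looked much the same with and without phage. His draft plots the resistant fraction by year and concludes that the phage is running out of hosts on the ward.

The plot shows a decline in plaque formation, and the conclusion needs more than that. Some A. baumannii isolates amplify a phage in liquid despite yielding no plaques. The plate reader shows poor suppression, but it cannot confirm resistance, because amplification can leave growth unchanged.

He should measure phage production for every plaque-free isolate, from early and late years alike. Each needs triplicate LB cultures, inoculated 1:100 and given about 10^4 PFU/ml, then shaken at 37°C for three days with a hundredfold dilution each morning. Daily cell-free samples should be titred on an isolate that already gives good plaques. He also needs that isolate as a positive control, a tube without bacteria, and cultures without phage to catch resident prophages.

After two dilutions, the original dose contributes about one infectious particle per millilitre. Isolates that consistently maintain countable titres, with clean controls, are still hosts.

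There is too little evidence to borrow a correction factor from other phages. He should plot his own plate and broth results separately, then see whether the fraction with no detectable infection rises over time.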